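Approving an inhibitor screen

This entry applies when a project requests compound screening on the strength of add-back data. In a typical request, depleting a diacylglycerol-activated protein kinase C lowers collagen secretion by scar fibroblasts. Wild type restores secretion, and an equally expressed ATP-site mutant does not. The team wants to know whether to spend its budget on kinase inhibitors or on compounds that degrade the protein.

1. Before choosing, inactivate the kinase another way, by changing one diacylglycerol contact in its C1 region. The ATP-site mutant may have failed through altered shape or binding, which inhibitors need not reproduce.
2. Include the intact regulatory region alone, because it cannot catalyze anything.
3. Measure activity and secretion at matched expression in depleted cells, since activation mutants can remain partly active.
4. Favor degraders if any verified inactive variant restores secretion, because blocking catalysis may then achieve nothing. If all fail, inhibitors are a reasonable but unproven choice.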